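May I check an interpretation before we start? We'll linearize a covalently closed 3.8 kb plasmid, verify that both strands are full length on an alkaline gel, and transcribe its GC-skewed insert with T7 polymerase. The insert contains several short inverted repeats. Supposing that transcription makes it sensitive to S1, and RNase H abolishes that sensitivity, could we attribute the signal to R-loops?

Your control assumes that a displaced strand goes home once its place is vacant. That can fail when the strand is free enough to form a lasting structure of its own. In R-loops starting at a nontemplate nick, it often peels away and self-pairs, apparently in hairpins. RNase H then bares the template and boosts S1 cleavage, giving a fragment that ends at the nick plus a downstream smear.

Your inverted repeats bring this to mind, but peeling away requires a free end at the loop, and your strands will be continuous. On intact templates, RNA removal restores the duplex and erases S1 sensitivity. You can use the standard RNase H control and read that result as evidence of R-loops.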